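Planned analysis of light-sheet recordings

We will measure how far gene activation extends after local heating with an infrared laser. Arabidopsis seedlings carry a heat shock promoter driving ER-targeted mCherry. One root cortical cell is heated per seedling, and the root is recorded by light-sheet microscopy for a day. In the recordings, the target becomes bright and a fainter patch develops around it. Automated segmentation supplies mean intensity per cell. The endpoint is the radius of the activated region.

Cell means cannot define this radius, because the target may also make free mCherry that spreads through plasmodesmata and imitates weak activation. We will reimage each patch in thin, high-magnification confocal sections through nuclei, exposing for the faint cells. Only cells with an ER network and a ring around a dark nucleus will count, allowing for inheritance through division. Nuclear and cytoplasmic signal fading outward will be classed as probable movement, although weak activation remains possible. Because the range of movement is unquantified, we will verify the radius with ER-targeted CFP at comparable sensitivity.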